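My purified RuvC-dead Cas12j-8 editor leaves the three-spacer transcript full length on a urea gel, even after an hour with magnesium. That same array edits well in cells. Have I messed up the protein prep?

Probably not. This is what I'd expect from a RuvC-dead Cas12j. In the family members where it has been characterized, the same magnesium-dependent RuvC site cuts DNA and processes the precursor crRNA, so inactivating it removes both activities. Cas12a has a separate RNA processing site, which is why dead Cas12a still handles arrays. I'd expect Cas12j-8 to follow its relatives, and more time or magnesium is unlikely to help.

The editing in cells is compatible with that. Cellular RNases may trim the transcript into usable guides while the protein protects the bound portion, or the editor may work while bound to an incompletely processed RNA. Editing alone doesn't distinguish those possibilities.

To check the prep, test binding and deamination. Preincubate the protein with a slight excess of a single mature crRNA for 15 minutes, then titrate roughly 10 to 500 nM complex against 10 nM labeled duplex containing the target and PAM. Run a native gel, including a nontargeting guide control. A guide-dependent shift shows that the Cas portion works. For deamination, incubate excess complex with target DNA for one to three hours at 37°C, then amplify and sequence with a polymerase that tolerates uracil or inosine. Running the full array alongside will also tell you whether uncut RNA supports editing.

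If you want to confirm the processing explanation, give the same transcript to RuvC-active Cas12j-8, with EDTA and no-protein controls. Magnesium-dependent cleavage by only the active enzyme would settle it. If that enzyme fails too, check the repeat orientation and refold the RNA by heating and slow cooling.

I'd only repurify if the editor fails with a mature guide, looking first for aggregation by size exclusion and for bound nucleic acid by a high A260/A280. For multiplex work in vitro, just mix three mature crRNAs, and keep your working array for cells. An intact transcript after an hour is also a good sign that your prep has little RNase contamination.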